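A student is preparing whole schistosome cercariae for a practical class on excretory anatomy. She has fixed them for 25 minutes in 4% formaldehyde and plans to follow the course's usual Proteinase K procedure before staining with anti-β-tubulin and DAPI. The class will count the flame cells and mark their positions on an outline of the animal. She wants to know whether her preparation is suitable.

**1. What is the usual approach, and where does it fail?**

Brief digestion helps antibodies cross the tegument, but it can cost neural signal. Proteinase K impairs synapsin staining and often abolishes tubulin labeling in nerves, probably through epitope loss. Synapsin therefore calls for 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, with no enzyme.

**2. Does that flaw affect this practical?**

It does not, because the class is scoring only flame cells. Their cilia remain bright after digestion, and losing neural label makes them easier to pick out. No sensitive target shares the specimen, so she should proceed as planned.

**3. How should she finish the slides?**

She should digest for 5 minutes in 2 µg/mL Proteinase K with 0.5% SDS in PBS containing 0.3% Triton X-100, then post-fix for 10 minutes in 4% formaldehyde. After rinsing, she can block, apply the antibodies and mount as usual. The class can then count the bright ciliary tufts directly.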